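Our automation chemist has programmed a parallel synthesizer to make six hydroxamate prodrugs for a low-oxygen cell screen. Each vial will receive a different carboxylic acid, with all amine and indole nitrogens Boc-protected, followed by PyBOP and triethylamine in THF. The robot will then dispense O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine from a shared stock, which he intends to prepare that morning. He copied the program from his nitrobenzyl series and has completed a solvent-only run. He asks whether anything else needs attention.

Coupling every acid to one alkoxyamine is the standard way to build such a library, but this particular alkoxyamine is unstable, and all six vials depend on it. Neither the rate nor the mechanism of its breakdown is established, so a fresh stock in a chilled rack is no assured remedy. He should prepare each hydroxamic acid and attach the mask afterward. Concern about N-alkylation should not deter him, since O-alkylation goes well when the other nucleophilic nitrogens are protected.

1. Have the synthesizer treat each acid with 1.5 equivalents of carbonyldiimidazole in dry THF for one hour at room temperature, followed by 2 equivalents of hydroxylamine hydrochloride for 18 hours. Isolate the hydroxamic acids, allowing for yields of 50–65%.

2. Convert the nitroimidazolyl methanol to its chloride, which becomes the shared reagent. Contain it as a potent alkylator.

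3. At the bench, stir each hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes. Add the chloride, let the mixture reach room temperature, and stir for 18 hours. Begin with 1.0–1.1 equivalents each of base and chloride, and anticipate around 70–85%. Sodium hydride in DMF can undergo thermal runaway, so use small, vented reactions and never heat them.

4. Screen by LC-MS for a gain of 139 Da. A gain of 278 Da indicates dialkylation and calls for less base and chloride. Because N- and O-alkyl isomers weigh the same, also verify an oxygen-bound methylene by carbon NMR and loss of the ferric chloride color.

5. Deprotect with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour at room temperature. Reversed-phase HPLC should return 50–60%. Check every product for free drug, which would reduce its apparent hypoxia selectivity.

He should budget for 20–30% overall. These expectations rest on a single cinnamic scaffold, so each library member needs its own pilot.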